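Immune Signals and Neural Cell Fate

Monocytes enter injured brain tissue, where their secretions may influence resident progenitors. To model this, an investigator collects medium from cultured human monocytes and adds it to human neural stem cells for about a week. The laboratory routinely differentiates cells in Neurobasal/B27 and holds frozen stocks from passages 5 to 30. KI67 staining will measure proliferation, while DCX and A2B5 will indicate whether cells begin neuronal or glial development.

The recipient culture determines what this assay can detect. In Neurobasal/B27, monocyte factors may reduce proliferation without raising either lineage marker, so following the laboratory routine risks a convincing false negative. Culture age also matters. By passages 20 to 30, the glial response may be gone and the neuronal response about a third smaller.

Begin with stocks below passage 10 in KnockOut DMEM/F-12 containing 2% B27. Prepare the stimulus separately by culturing one million monocytes per millilitre for 48 hours in serum-free StemPro neural medium, and confirm viability. Avoid RPMI with 10% serum, which can itself suppress differentiation. Apply 5%, 12.5% and 25% conditioned medium for eight days, against equal proportions of medium incubated without cells.

These recommendations rest on limited work in a single line, and the mechanism is unknown. A second base should therefore receive the same batch, with each base judged by replicate variability and its response to an established inducer. An absent effect is credible when low-passage cells ignore the conditioned medium across bases that support induced differentiation.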